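Living systems adjust to an intervention, so its apparent size depends on when it is measured. The standard aortic clip used to reduce uterine perfusion in pregnant rats almost halts downstream flow at first. Days later, tissue flow deficits are milder, probably through compensation, and give little hint of the initial severity.

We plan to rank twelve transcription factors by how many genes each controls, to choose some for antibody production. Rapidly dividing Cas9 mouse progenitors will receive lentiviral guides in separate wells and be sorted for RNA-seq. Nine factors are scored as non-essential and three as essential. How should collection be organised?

Each knockout is a clip, and expression is the flow. A culture may compensate too, but it can also replace its knockouts with functional cells, so its composition needs watching. Delay could push a powerful factor to the bottom of the ranking.

Even for non-essential genes, sorted pools can lose a strong day 3–5 signature by about day 7. The reason is unproven and the evidence across labs is mixed, so verify it locally.

1. Pilot a few factors on days 2, 3, 4, 5 and 7, with matched controls, tracking frameshifts and the guide-positive fraction.
2. Unless the pilot indicates otherwise, harvest essential factors on day 2 and the rest on day 4.
3. Leave unranked any factor with only a late null result.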